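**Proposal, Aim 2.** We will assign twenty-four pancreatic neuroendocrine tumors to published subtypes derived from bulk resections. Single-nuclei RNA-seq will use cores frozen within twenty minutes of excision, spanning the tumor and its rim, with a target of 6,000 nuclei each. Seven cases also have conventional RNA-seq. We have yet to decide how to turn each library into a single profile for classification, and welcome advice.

**Review.** Anything from the pancreas raises fears of degraded RNA, which your prompt freezing reasonably answers.

The open decision involves crossing from a census of isolated units to a standard measured on unseparated material. It is tempting to add up the census. But isolation has its own preferences, and a small sample has its own local makeup, so the result can resemble the wrong standard.

Your cores will include acinar, ductal, islet and stromal nuclei in varying numbers. These could steer a case toward references containing more normal pancreas, making the position of the core look like tumor biology. Misassignment of this sort can occur in pheochromocytoma, probably through unequal representation of cell types. Evidence from other groups is mixed, and I can only suspect it in your material.

I recommend building the primary profile from neoplastic nuclei alone, despite the origin of the subtypes. Use inferred copy number as well as markers, since normal islets also express neuroendocrine genes. Sum raw counts per tumor, quantile-normalize to the reference's log-scale distribution, and remove platform effects before classifying. Prepare an all-nuclei set in parallel.

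Please also inspect the genes that define each subtype, because a class resting mainly on stromal or immune expression could be missed by this approach. State that the seven paired cases will be used to check which construction better recovers the bulk assignments before you label the other seventeen.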